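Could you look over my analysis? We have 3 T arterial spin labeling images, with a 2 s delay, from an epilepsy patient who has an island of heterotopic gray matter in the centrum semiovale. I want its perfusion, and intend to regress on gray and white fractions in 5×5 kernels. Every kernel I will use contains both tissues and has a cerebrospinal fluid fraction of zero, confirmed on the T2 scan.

Your two-tissue model is right for this lesion. It overestimates gray matter when kernels take in sulci or ventricles, because labeled water in cerebrospinal fluid gets attributed to nearby tissue. Your kernels contain no fluid, so there is nothing to misattribute, and a third column would be all zeros.

Go ahead and solve ΔM = pGM·mGM + pWM·mWM by least squares, where p denotes each tissue's fraction and m its pure signal. Then convert mGM to perfusion with your normal single-delay formula and calibration image.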